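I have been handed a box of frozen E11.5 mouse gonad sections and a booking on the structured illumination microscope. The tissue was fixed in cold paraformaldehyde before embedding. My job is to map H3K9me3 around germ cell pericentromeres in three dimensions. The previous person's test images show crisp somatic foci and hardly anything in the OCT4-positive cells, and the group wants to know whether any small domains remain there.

Most people would first raise the laser power, then suspect overfixation and try antigen retrieval. However, routine preparation can make these germ cells look falsely empty, and it is additional fixation that preserves their signal. The crisp somatic foci tell me nothing about that failure, and better resolution cannot repair it. I will wash the sections, post-fix them for 30 minutes at 37 °C in 4% paraformaldehyde, and stain without retrieval. I also need fresh gonads for nuclear spreads, because I will describe domains as missing only if both preparations agree.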